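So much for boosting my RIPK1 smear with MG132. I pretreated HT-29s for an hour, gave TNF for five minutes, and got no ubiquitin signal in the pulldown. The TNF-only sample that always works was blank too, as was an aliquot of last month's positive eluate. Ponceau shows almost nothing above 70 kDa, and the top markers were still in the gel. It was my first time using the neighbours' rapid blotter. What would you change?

The transfer failed, so this blot says nothing yet about MG132. Your old positive eluate was blank, and the top markers stayed in the gel, along with the ubiquitylated RIPK1, which runs from about 75 kDa upwards.

I'd rerun the remaining eluates with your usual transfer method. For a wet tank, use a 4 to 12% gradient or 7.5% gel and 0.45 µm PVDF, in Tris-glycine with 10% methanol, at 30 V overnight in the cold or 100 V for 90 minutes with cooling. Adding 0.02 to 0.05% SDS helps the largest conjugates leave the gel.

If you need the rapid blotter, choose its high molecular weight programme, extend the time within the manufacturer's limits, and check that you have the right stack and buffer. Try it on spare lysate first. Before adding antibody, confirm that the top markers have crossed and Ponceau staining reaches the top, then Coomassie stain the gel to see what remains.

If you still have the original gel, wet and unfixed, try transferring it onto a fresh membrane now. Reboiling saved beads may also recover a little material.

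Keep the MG132 comparison, but don't expect a big boost. At five minutes, receptor-bound RIPK1 carries largely K63 and linear signalling chains, so 10 to 20 mM fresh NEM in the lysis buffer matters more. Pretreatment can even weaken an induced smear, probably by depleting free ubiquitin. This varies between systems, so check against your TNF-only lane and drop the MG132 if it doesn't help.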